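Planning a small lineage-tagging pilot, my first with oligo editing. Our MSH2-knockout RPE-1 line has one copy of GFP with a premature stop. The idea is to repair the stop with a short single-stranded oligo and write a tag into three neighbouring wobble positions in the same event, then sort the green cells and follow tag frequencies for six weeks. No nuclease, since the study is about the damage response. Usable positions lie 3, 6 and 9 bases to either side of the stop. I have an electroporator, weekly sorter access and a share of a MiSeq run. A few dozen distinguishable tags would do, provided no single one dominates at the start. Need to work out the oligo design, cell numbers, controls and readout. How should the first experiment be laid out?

Measure tag incorporation before committing six weeks. Oligos are trimmed during editing, so many green cells may repair the stop but lose the outer changes, letting untagged or partial tags dominate.

1. Order unmodified oligos of about 35 to 45 bases, centred on the stop. Test both strands with repair alone first, since efficiency can differ severalfold.
2. On the better strand, compare tags at 3, 6 and 9 on the 5' side, the same on the 3' side, and the three nearest positions. I'd favour the 5' side. Three fourfold-degenerate sites give 64 tags; excluding the original bases gives 27 and makes trimming recognisable.
3. Also try the 5' design as a 25-mer, with and without phosphorothioates at the three linkages immediately 3' of the outermost tag base. That arm appears to be cut internally, so protecting the tip won't save the tag. Rescue of three bases in RPE-1 is uncertain, so compare fully tagged cell yields.
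4. Electroporate two million dividing cells per condition in duplicate, trying 1 and 5 micromolar oligo. Budget for 0.01 to 0.1% green.
5. Include mock and non-correcting oligo controls, since MSH2 loss raises spontaneous reversion.
6. Sort around day five, expand briefly and sequence with primers outside the oligo, aiming for 20,000 reads per sample. Unedited cells give the error background.

Proceed if a few dozen tags appear with none above about 10%. Scale to several thousand founders, split into three cultures and sample weekly, keeping 1,000 cells per tag. Each tag will mark many founders rather than one clone.

If tags remain skewed, edit with individual oligos, expand verified clones and mix equally.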